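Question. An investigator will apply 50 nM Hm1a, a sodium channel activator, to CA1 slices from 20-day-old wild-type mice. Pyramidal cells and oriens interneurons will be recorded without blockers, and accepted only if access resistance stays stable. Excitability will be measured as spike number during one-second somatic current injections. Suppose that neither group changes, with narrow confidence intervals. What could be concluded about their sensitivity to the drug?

Model answer. Deteriorating electrical access is a familiar reason to distrust such recordings, but the acceptance rule excludes it. What limits the inference is that one artificial form of drive stands for excitability in general. A measurement can be precise and still miss a change, if it circumvents the affected process or operates far from the point where small differences decide the outcome.

Somatic injection probably circumvents dendritic amplification, and a long train says little about whether one marginal synaptic potential will reach threshold. The investigator could conclude only that firing during these steps was unchanged. Calling the cells insensitive would risk a false negative in both groups.

Sensitivity should be tested with a fixed synaptic stimulus that initially succeeds about half the time. With each cell near −60 mV, set Schaffer collateral intensity so that ten shocks at 1 Hz elicit four to six spikes. Repeat at that setting in Hm1a, and compare the change with time-matched vehicle controls. In this preparation, expect spike probability to rise by about 0.3 in oriens interneurons, and also to rise in pyramidal cells, even though they remain under inhibition.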